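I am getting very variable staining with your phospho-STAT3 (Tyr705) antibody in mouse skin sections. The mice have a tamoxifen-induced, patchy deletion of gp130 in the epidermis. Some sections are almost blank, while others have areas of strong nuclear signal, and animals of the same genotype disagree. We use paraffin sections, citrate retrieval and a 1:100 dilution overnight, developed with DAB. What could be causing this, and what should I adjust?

My best bet is real mosaicism combined with uneven preservation or retrieval of the phospho-epitope. Patchy deletion should give patchy epidermal staining, but it won't explain a section that is blank throughout. Check the dermal and immune cells, which retain gp130. Positive nuclei there beneath negative epidermis suggest biology, while a wholly blank section suggests technique or simply resting skin, where pSTAT3 is low.

I would first switch from citrate to EDTA at pH 8 or Tris-EDTA at pH 9, which usually works better for this epitope. Heat for 15 to 20 minutes at 95 to 98°C, using charged slides because skin lifts easily. Keep 1:100 overnight at 4°C initially, and stain everything together with a fixed DAB time. The quickest test is to compare both buffers on freshly cut serial sections from one strong and one blank block, alongside a positive control such as wounded skin.

If the blank block stays blank, suspect fixation, since the phosphate is lost quickly after collection. Flatten thin strips of skin on filter paper, immerse them in 10% neutral buffered formalin within a couple of minutes, and fix for about 24 hours. Good total STAT3 staining shows the protein survived, but cannot prove the phosphate did.

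Animals also differ in recombination and in how much the pathway is stimulated. Match the tamoxifen schedule, body site and hair cycle stage, and include tamoxifen-treated Cre-negative littermates. Avoid scratches and shaving nicks, which activate STAT3 strongly, sometimes independently of gp130. To map the deletion, use a Cre reporter or an in situ probe against the floxed exon on adjacent sections, then score positive nuclei inside and outside the patches for each mouse.

If the baseline remains too low to interpret, inject IL-6 or oncostatin M intradermally and collect the skin 15 to 30 minutes later. Intact epidermis should respond, leaving the deleted patches as clear gaps.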